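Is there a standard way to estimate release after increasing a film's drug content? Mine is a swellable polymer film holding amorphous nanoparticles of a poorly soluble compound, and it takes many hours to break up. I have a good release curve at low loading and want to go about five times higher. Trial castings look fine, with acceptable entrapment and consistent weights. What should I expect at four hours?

The usual estimate uses Higuchi square-root scaling, with unchanged released mass as the worst case, but both can be severalfold too high here. They overlook drug precipitating inside a persistent gel when particles dissolve faster than it can escape. You could get only a few percent out, and fewer milligrams than before. Good entrapment gives no warning.

Run the target loading now with a low-loading control, adding an intermediate level if possible. Use low standards and barely dilute the first samples. Plot mass per area as well as percent, and time complete disintegration.

If the mass falls or the curve flattens early, check dose per volume against measured solubility to rule out a saturated medium. Assay the leftover film and examine it by X-ray diffraction.

For a fix, start with a matrix that disintegrates sooner, such as hydroxypropyl or pregelatinized starch. That can bring release back above half the payload. Plasticizer swaps and additives that helped at low loading are poor bets. The evidence is narrow and precipitation remains an inference, so confirm with your compound.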